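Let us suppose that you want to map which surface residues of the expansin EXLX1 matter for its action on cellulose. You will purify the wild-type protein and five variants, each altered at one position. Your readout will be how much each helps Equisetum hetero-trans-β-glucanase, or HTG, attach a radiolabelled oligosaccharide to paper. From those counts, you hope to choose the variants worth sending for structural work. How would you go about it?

Build several pH values into the comparison before you rank a single variant. Use 4.5, 5.5, 6.0 and 6.8, and at each one run the wild type, the variants and a no-expansin control in triplicate, with every expansin at 0.013 mg/mL.

Why not simply use 5.5, where HTG works best? You can only detect the loss of an effect where there is an effect to lose. In the test tube, wild-type EXLX1 makes no significant difference at 5.5. It helps moderately between 6 and 6.8, and most at 4.5. At the optimum, then, a dead variant and a healthy one could look alike, and you might call an essential residue dispensable.

Confirm your pH values in mock reactions, stay in the linear range throughout, and subtract inactivated-enzyme blanks. Then set each protein against the control at the same pH. Look at the extra counts as well as the ratio, since dividing by a small baseline magnifies small changes. Send for structural work the variants that fall clearly short where the wild type clearly stimulates.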